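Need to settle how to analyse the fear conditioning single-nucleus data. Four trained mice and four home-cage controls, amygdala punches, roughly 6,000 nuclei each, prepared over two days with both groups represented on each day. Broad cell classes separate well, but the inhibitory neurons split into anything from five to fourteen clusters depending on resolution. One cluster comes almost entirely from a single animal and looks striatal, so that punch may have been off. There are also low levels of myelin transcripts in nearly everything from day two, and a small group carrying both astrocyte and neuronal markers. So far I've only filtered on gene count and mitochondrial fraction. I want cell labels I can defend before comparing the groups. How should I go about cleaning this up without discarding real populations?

I'd remove ambient RNA first, then doublets, and only then settle the clusters. The day-two myelin is almost certainly background, so run CellBender on each sample's unfiltered matrix, or SoupX if you lack a GPU. Check that Plp1 and Mbp fade from neurons but remain in oligodendrocytes.

Next run scDblFinder per sample, expecting roughly 5% doublets. Drop the astrocyte-neuron group if it has high doublet scores and no markers of its own. Recluster, adding Harmony by day only if the days still separate.

Be careful with the striatal cluster, because central amygdala and intercalated neurons also look striatal. Strong Gpr88, Rgs9 and Adora2a favour striatum or the transition zone, while Foxp2 with Tshz1 suggests intercalated cells. Check against the Allen atlas using MapMyCells. If it is off-target, label it and exclude it from comparisons, keeping the animal if its other populations look normal.

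Subcluster the inhibitory neurons at resolutions from 0.2 to 1.2, keeping splits that survive subsampling, have several markers and appear in most animals. Merge the rest. Leave activity-induced genes such as Fos, Arc and Npas4 out of the variable features, so that training cannot create a cell type.

Freeze the labels blind to group, then run pseudobulk DESeq2 with day and group in the design, with and without the suspect mouse.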